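This method is for measuring axonal mitochondrial transport in immobilized C. elegans. Paralyzing the worm with levamisole changes the transport being measured. In posterior touch neurons of fourth-stage larvae, 3 mM levamisole roughly doubles the fraction of moving mitochondria relative to drug-free restraint under a microfluidic membrane, from about one in five to two in five. Compared with that restraint, levamisole on agarose also gives more frequent encounters between moving and stationary mitochondria, and a mean anterograde speed about a quarter lower.

The drug itself raises the moving fraction, even when the mounting is unchanged, and its mechanism is unknown. It probably lowers mean anterograde speed too, although the difference in mounting could account for that. The drug-free fraction is not necessarily the natural one, as compression might suppress movement that levamisole restores.

For baseline motility and turnover in these neurons, immobilize without drugs under a flexible polydimethylsiloxane (PDMS) membrane. One workable trapping pressure is 14 psi. Keep the pressure, axonal region and movement threshold the same across groups. In each group, confirm that jitter stays below the threshold and that small, faint moving mitochondria are equally detectable. Calculate the moving fraction for each animal as the number moving divided by the total, and report it separately from speed in each direction.

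The doubling is established for this neuron type, stage and dose, relative to compressed, drug-free animals. With other neurons, stages, doses or paralytics, take the cheap precautions anyway: match dose and exposure time across groups, and never pool treated and untreated recordings.

Before a costly change of method in those other settings, image about 15 stage-matched worms per group with and without the drug in the same mount, plus a drug-free group under the gentlest workable restraint. Score moving fraction and speed blind, per animal, and go drug-free if the drug shifts either. If restraint also shifts them, minimize pressure and treat neither value as the natural baseline.

Levamisole is reasonable when your measure holds steady with and without it. In these touch neurons, that applies to the balance of traffic at the cell body, where about twice as many mitochondria enter the axon as leave it under either method. For their baseline motility and turnover, use drug-free membrane immobilization by default.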